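For several minutes after peroxidase and peroxide are added, digested tissue matrix loses some of its natural fluorescence, possibly by oxidation. Anyone following crosslinking in a silk and matrix gel by its rising glow can therefore underestimate it. Whenever two materials emit in one band, the behavior of either is read as the target's.

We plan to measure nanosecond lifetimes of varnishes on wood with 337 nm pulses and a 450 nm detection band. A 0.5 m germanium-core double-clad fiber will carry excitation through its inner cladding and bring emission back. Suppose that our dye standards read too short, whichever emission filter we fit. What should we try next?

The beam illuminates a second material on its way to the target. If their spectra overlap, filtering passes both, and the result describes a mixture.

- The wanted signal is crosslink fluorescence there, and varnish fluorescence here.
- The extra emitter is matrix there, and probably fiber here.
- The error is too little crosslinking there, and too short a lifetime here.

The gel needs matched control wells, but the probe may allow separation in time. At 355 nm, these fibers are known to fluoresce mainly at the launch end, giving a burst one round trip ahead of the sample's light. At 337 nm, that is a suspicion to test.

Try about 1.6 m of fiber, and compare saline with dye. Both should show an early burst, and only dye a second pulse about 16 ns later. If saline is flat by then, gate from the valley and calculate lifetimes from the second pulse.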